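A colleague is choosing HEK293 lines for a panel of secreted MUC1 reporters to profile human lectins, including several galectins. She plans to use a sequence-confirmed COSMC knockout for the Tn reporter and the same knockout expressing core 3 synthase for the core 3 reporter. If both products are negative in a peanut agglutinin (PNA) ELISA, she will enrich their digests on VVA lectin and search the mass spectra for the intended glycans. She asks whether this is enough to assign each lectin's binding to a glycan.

The glycans on these reporters begin as Tn, a single GalNAc, which C1GALT1 extends into core 1. Deleting COSMC removes that enzyme's chaperone but leaves its gene intact. On secreted MUC1 from COSMC-knockout HEK293 cells engineered to make core 3, mass spectrometry finds minor glycopeptides assigned as core 1, and PNA ELISA appears to miss them. Results differ between labs, and evidence in plain COSMC knockouts is thin, so she should examine both of her products.

Her plan cannot do that. The ELISA is silent below its detection limit, VVA selects for Tn, and a closed search reports only the glycans it allows. She could end up crediting Tn or core 3 with binding that belongs to core 1. I would make four changes, of which the first matters most.

1. Allow Hex1HexNAc1 (core 1, 365.1322 Da) alongside HexNAc (Tn, 203.0794 Da) and the expected core 3 glycans as variable modifications on serine and threonine.
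2. Purify each reporter by its tag, desialylate it and digest it for LC-MS/MS. If the Tn reporter needs enrichment, use Jacalin, which binds both Tn and core 1.
3. Call core 1 only when electron-transfer fragments place Hex1HexNAc1 on one residue. Galactosylated core 3 weighs the same as core 1 plus a separate Tn, so precursor mass cannot decide.
4. Express the same tagged reporter in COSMC and C1GALT1 knockouts without core 3 engineering, and process them side by side. Localized Hex1HexNAc1 above the C1GALT1-knockout background indicates residual core 1.

She can keep the COSMC lines wherever a little core 1 would leave her interpretation unchanged. For panel members that must lack it, knocking out C1GALT1 is a workable route because it removes the synthase itself. She should admit those reporters to the panel after verifying them by mass spectrometry.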